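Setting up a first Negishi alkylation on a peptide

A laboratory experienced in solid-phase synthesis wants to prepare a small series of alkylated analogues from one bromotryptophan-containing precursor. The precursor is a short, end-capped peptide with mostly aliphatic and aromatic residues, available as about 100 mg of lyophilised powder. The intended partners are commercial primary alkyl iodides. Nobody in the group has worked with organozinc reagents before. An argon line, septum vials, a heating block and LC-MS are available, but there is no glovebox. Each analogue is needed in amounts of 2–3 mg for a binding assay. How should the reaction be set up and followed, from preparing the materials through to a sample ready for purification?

Generate the organozinc in the presence of the peptide, using zinc dust and Pd(amphos)2Cl2 in anhydrous DMF, with DMSO as a cosolvent if needed. An argon line is sufficient. Rehearse on a protected bromotryptophan, then use 8–10 mg of peptide per analogue.

- Dry the peptide overnight under vacuum and check that it dissolves at 20–50 mM. Hydrophobic sequences can dissolve poorly in neat DMF, then stall and lose bromine. If yours stays cloudy, start with 3:2 DMF/DMSO and compare 3:1 on a small portion, since the best ratio may vary. Keep DMSO the minority solvent, as coupling tends to be poorer in neat DMSO. NMP is another option.
- Wash the zinc briefly with dilute HCl, then water, ethanol and ether, and vacuum-dry it. Pass discoloured iodides through basic alumina.
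- Put peptide, 10 equivalents of zinc and 10 mol% catalyst in an oven-dried vial, and cycle between vacuum and argon three times.
- Add your dry, degassed solvent and 5 equivalents of iodide, then stir at 35–40 °C for 24–48 hours, keeping the zinc suspended.
- Sample at 1, 4 and 18 hours and before stopping, quenching into acidified aqueous acetonitrile and filtering for LC-MS. Watch for disappearance of the bromine doublet and for debromination, 78 Da lighter.

If nothing happens, add fresh zinc activated with a little iodine. If debromination dominates, check dryness and solubility, then try preformed alkylzinc in excess.

Quench with a little acetic acid, venting the vial, then filter and rinse the solids with your reaction solvent. Treat with thiol resin, since residual metals can distort binding assays, refilter and dilute for preparative HPLC. Keep spent zinc wet until disposal, because it can ignite.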